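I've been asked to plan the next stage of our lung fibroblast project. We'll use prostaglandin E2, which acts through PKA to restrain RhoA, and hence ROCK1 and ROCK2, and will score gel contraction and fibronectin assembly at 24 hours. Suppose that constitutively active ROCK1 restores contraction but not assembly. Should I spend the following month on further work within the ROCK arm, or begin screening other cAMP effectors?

The screen is appealing, since restored contraction would seem to prove that the construct had done its job. But its job is smaller than the treatment's. Two sister enzymes go quiet, and I revive one. If sisters have separate duties, whatever belongs to the other stays off however well my construct performs.

So assembly could be a ROCK2 output, with contraction vouching only for ROCK1. I don't know that this is so in our fibroblasts. If it is, though, I'd be crediting ROCK with too little and launching a screen that omitted the answer by design.

I'll stay with ROCK, taking a split between isoforms as my working explanation. First I'll try two structurally different inhibitors of both ROCKs, without prostaglandin. Each should reduce assembly if the family is involved. Next I'll knock down ROCK1 and ROCK2 one at a time, blot for both to check selectivity, and score contraction and assembly in the same experiment, combining the knockdowns if neither has an effect. I'll also deplete the prostaglandin receptor and PKA in turn during treatment, remembering that PKA has many other targets. If everything points to ROCK2, I'll attempt rescue with its active form. The screen moves to the front if verified inhibition of both kinases leaves assembly normal, or restoring both fails to bring it back.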